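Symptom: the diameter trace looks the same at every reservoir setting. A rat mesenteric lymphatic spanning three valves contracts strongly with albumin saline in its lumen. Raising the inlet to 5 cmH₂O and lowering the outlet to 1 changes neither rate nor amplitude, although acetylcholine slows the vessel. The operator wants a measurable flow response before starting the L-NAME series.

Likely cause: Healthy segments this long seldom respond at this gradient. Low shear is the presumed reason, so repeating the same dissection is unlikely to help.

Remedy: Switch to a two-valve segment. A response there supports inadequate shear over damage. If length is essential, include 1 mM L-arginine in the luminal saline and report the inhibition as enhanced.

Before blocking: Reserve separate two-valve vessels that receive no arginine, because it often overcomes 100 µM L-NAME. Measure their flow response, apply that concentration in the bath for 20–30 minutes, and measure again.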